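Read hastily, CD14 on a human liver cell says "monocyte, discard". Yet some true CD8 T cells there carry this surface protein, probably picked up from myeloid neighbours, and they are unusually strong producers of immune signals. Discarding them understates both T-cell numbers and activity.

The rule works well in blood. Moved to new surroundings, an identity marker can catch cells that it was never tested against.

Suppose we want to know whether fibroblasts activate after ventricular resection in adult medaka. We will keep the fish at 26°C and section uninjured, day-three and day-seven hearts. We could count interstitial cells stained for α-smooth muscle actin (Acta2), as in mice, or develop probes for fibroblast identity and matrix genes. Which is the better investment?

Both cases take a rule away from home.

| Part | Liver | Medaka heart |
|---|---|---|
| Marker | CD14 | Acta2 |
| Trusted in | Blood | Mammalian heart |
| Assumed carrier | Monocyte | Activated fibroblast |
| Other carrier | T cell | Possibly another interstitial cell |
| Error | Wanted cells discarded | Wrong cells possibly counted |

Medaka need their own test, but zebrafish give grounds for suspicion. In their resected hearts, the extra Acta2-positive cells that follow broad metalloproteinase inhibition lack a col1a2 fibroblast reporter. Their fibroblasts also induce postnb and fn1a/b with no detectable rise in acta2, a failure that the liver case could not predict. Acta2 counts there do not measure fibroblast activation.

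Develop the probes. Identify fibroblasts by col1a2 or tcf21, exclude endothelium with its own marker, and measure fibroblast abundance and their periostin and fibronectin transcripts. Co-stain for Acta2 and calculate what fraction of nonvascular positive cells are fibroblasts. Until then, withhold even the name "myofibroblast-like".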